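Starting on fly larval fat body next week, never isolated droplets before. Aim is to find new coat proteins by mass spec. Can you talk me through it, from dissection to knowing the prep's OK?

Float the droplets out of a gentle homogenate, and plan on one practice run before collecting three or four biological replicates.

1. Dissect 50 to 100 staged third instar larvae per replicate in cold PBS, removing salivary glands, gut and gonads.
2. Collect into about 0.5 ml of cold 20 mM HEPES pH 7.4, 250 mM sucrose, 1 mM EDTA and protease inhibitors. Avoid detergent and freezing.
3. Give 10 to 20 gentle Dounce strokes and save some as input. Spin at 1,000 g for 10 minutes, keeping the supernatant and its fat layer.
4. Adjust to 20% sucrose, overlay with 5% sucrose and then plain buffer, and spin at 100,000 g for an hour at 4°C in a swinging bucket. A microfuge at 16,000 g for 20 minutes also works, but loses small droplets.
5. Collect the white layer with a cut tip and refloat two or three times. Removing buffer from underneath minimizes losses. Keep the pellet and soluble fractions.
6. Delipidate with cold acetone, dissolve in SDS and digest by SP3 or S-Trap, aiming for 5 to 10 µg.

A good prep shows round, BODIPY-positive droplets with little debris, and a gel pattern distinct from input. Lsd-1 and Lsd-2 should be enriched, with tubulin, ATP5A and ER markers depleted. Expect some larval serum proteins, and wash more if they dominate.

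Run the input and pellet by mass spec too, because new coat proteins stand out by enriching alongside the Lsd proteins.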